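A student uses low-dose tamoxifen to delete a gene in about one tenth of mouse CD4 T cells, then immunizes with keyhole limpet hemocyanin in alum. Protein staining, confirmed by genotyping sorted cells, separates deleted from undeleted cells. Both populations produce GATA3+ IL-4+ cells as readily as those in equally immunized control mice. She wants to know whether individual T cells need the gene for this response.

Use the undeleted cells as internal controls, and go ahead with the ordinary comparison within each mouse.

**1. When would that comparison mislead, and does it here?**

It can mislead when deletion removes so many IL-4 producers that the remaining intact cells lack the signal to differentiate. Both groups then fail, and mixed marrow chimeras are needed to restore the response. Here, nine tenths of the cells are intact and respond like those in control animals. The environment already supports differentiation, so chimeras are unnecessary.

**2. How should she analyze the samples?**

She should gate live single CD4 T cells, divide them by target protein, and compare GATA3+ IL-4+ frequencies with a paired test, counting each mouse once. She should report the difference with its confidence interval.

**3. What may she conclude?**

Provided that interval excludes a meaningful deficit, the gene is not intrinsically required for this Th2 response under these conditions. The deleted cells have verifiably lost the protein, yet they keep pace with neighbors that respond normally.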